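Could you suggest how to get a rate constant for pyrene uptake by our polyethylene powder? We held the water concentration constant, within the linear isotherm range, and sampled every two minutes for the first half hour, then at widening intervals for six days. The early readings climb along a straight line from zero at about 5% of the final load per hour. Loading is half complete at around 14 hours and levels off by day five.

The usual fit is q = qe[1 − exp(−kt)], where q is uptake and qe its plateau, and it overestimates k when diffusion into the polymer produces a fast initial burst. That would show as a steep early rise or a positive intercept.

Your closely spaced readings show neither. Their slope implies k ≈ 0.05 per hour, which predicts half loading at ln(2)/k ≈ 14 hours, just as you describe. One rate accounts for both stages, so fit the usual equation by nonlinear least squares and report k with its confidence interval.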